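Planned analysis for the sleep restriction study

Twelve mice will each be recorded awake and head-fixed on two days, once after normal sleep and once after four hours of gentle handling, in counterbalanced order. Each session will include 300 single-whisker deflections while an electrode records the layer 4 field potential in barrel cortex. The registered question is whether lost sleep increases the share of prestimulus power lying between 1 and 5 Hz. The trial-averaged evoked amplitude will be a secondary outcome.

We will use the conventional ratio of 1–5 Hz power to 1–50 Hz power, with the same band in every session.

This ratio is a poor choice when the aim is to predict single-trial whisker responses in awake mouse barrel cortex. In that use it understates predictability, and tuning the numerator for each recording raises held-out variance explained by about half. Here, the share of power at 1–5 Hz is itself the registered outcome, and no response is being predicted from it. Whatever makes a wider band a better predictor, it has no bearing on whether this ratio measures slow power correctly. A band that varied between sessions would also make the two days incomparable.

The analysis will run as follows.

1. We will take the channel nearest layer 4 and extract the 2 s ending at the onset of each deflection.
2. We will remove each segment's mean, apply a Hann window and compute its power spectrum.
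3. For each trial, we will sum power from 1 to 5 Hz and divide it by the sum from 1 to 50 Hz.
4. We will average these ratios within each session, giving one rested value and one sleep-restricted value per mouse.
5. For the secondary outcome, we will subtract the onset voltage from every response, average the responses within each session, and measure the largest negative deflection in the first 25 ms.
6. For both outcomes, we will subtract each mouse's rested value from its sleep-restricted value and apply a two-sided paired t-test across the twelve animals.

The primary result will be the mean within-mouse change in the fixed 1–5 Hz ratio, calculated from all trials and reported with its 95% confidence interval.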